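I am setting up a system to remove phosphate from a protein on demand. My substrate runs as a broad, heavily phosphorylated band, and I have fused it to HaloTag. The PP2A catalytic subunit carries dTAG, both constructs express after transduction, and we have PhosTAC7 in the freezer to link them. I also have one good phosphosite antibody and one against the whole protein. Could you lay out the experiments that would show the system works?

Validate this tag and ligand combination on your own substrate, measuring the amount of protein separately from its phosphorylation. Chloroalkane bridges can deplete a Halo fusion without detectably removing phosphate, which looks like success on a phosphosite blot. TFEB-Halo behaves this way, although the same phosphatase acts quickly on TFEB through a different bridge. The cause is unsettled, and PhosTAC7 reportedly works on other substrates when recruiting the PP2A scaffold, so yours could go either way.

1. Make three substrate-expressing lines, containing active dTAG-PPP2CA, its inactive H118Q version, or dTAG alone. Adjust transduction until levels match, as the mutant may express weakly.

2. Treat each with vehicle and a range of doses. Include lambda phosphatase-treated lysate to show where dephosphorylated substrate runs.

3. Divide the whole substrate smear by a loading control for abundance. Divide phosphosite signal by total substrate for phosphorylation.

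4. Count a downward shift or a lower phosphorylation ratio only if it needs both compound and active enzyme. This is the deciding test. A band that dims in every line is being depleted by the compound.

5. If you find only dimming, change tags before changing enzymes. Try bromoTAG and dTAG with the non-covalent bridge BDPIC at 100 nM for two hours, and repeat the controls. With overexpressed TFEB, either tag orientation works, and you can expect a shift within half an hour. Titrate without assuming that micromolar doses will lose effect.

6. Demonstrate bridging by co-immunoprecipitation, and compete it with a 10- to 100-fold excess of a non-degrading ligand for either tag. Wash out BDPIC and look for restored mobility, which takes about one to four hours for TFEB.

7. Repeat at endogenous expression, allowing for a smaller shift. Assay function independently, because even clear relocalisation may bring little downstream response.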